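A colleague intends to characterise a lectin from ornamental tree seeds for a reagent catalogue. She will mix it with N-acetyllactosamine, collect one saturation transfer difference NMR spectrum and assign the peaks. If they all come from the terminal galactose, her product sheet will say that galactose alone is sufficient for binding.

That claim needs a direct test. In New Jersey polyomavirus VP1, only the sialic acid of 3′-sialyllactose gives signals, yet its methyl glycoside shows no binding at 2 mM, and the silent neighbour forms almost a third of the interface. Whether this lectin behaves similarly is open. She should start by running methyl β-galactoside and the β1,3 isomer beside the parent, in separate tubes, adding parent to any blank sample to confirm activity. If the galactoside binds, her wording stands. Otherwise, the sheet should name the whole disaccharide and its linkage.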